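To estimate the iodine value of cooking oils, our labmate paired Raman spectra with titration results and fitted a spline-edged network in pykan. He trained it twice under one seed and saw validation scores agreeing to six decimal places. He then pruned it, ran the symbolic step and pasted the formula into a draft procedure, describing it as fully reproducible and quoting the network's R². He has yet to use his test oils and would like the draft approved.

The draft needs more work, because both claims concern the network. The symbolic step was never repeated, and its function choices can diverge badly even when training agrees to six decimals.

He should save the present formula now, as rerunning might not recover it. He should then cover about ten seeds, giving at least three about six identical runs apiece, some in fresh processes. These must include the worst seed and the final one, with network agreement verified and all formulas retained. Each conversion should directly follow a forward pass of all calibration oils and precede about 200 steps refitting the constants together without the sparsity penalty.

Each formula needs its own validation R², term count and fidelity. To obtain fidelity, divide the summed squared formula–network differences by the network predictions' summed squared deviations from their mean, and subtract from one. Below about 0.5, record a failure, treating that line as a rough, provisional screen.

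Approval can follow once he selects a formula, tests it, and reports coefficients, seed, medians, ranges and failures, distinguishing reruns from seed changes.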